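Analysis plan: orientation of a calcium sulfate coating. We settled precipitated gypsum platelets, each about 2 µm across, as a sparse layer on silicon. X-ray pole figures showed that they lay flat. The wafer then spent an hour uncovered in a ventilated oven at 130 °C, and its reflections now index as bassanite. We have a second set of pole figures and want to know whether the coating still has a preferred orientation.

We will correct the pole figures for background and defocusing, normalize them to multiples of a random distribution, and read them directly. Clear maxima or girdles will indicate preferred orientation, and flat figures will indicate its loss.

Such readings need caution when the parent crystals are millimetres across, because trapped water apparently dissolves the interior and precipitates random bassanite that hides any oriented surface layer. Our platelets were micrometre-sized and uncovered during heating, so water could escape readily. The standard texture analysis therefore answers our question without further sample preparation.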